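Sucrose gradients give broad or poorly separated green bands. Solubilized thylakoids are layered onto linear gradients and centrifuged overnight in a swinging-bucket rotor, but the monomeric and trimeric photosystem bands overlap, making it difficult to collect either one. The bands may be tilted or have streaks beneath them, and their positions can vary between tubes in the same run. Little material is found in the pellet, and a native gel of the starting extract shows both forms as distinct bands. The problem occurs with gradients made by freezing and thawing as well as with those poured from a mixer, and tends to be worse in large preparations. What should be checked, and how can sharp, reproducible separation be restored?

The likeliest cause is an overloaded or overly dense sample layer, which sinks in streams and droplets. That fits the streaks and the trouble with large preparations. The clean native gel and small pellet argue against poor solubilization, and failure with both casting methods argues against casting.

Check these in order:

- The sample must be lighter than the top of the gradient. Wash sucrose or glycerol out of the thylakoids before solubilizing, and confirm that a drop of extract floats on the lightest solution.
- The load should be small. For a 12 mL tube, start with 0.2 to 0.4 mL containing 100 to 200 µg chlorophyll. Scale up with more tubes.
- Disturbance causes tilt and differences between tubes. Chill gradients and rotor to 4 °C, layer gently, spin promptly, check that the buckets swing freely, and use slow acceleration and little or no brake.
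- The gradient needs detergent throughout, typically 0.02 to 0.05% DDM, to prevent aggregation.

For a quick test, run one extract at full, half and quarter volume on identical gradients, alongside a full volume prepared without sucrose or glycerol. Sharpening at lower volumes indicates overload, sharpening in the lighter sample indicates density, and tilt throughout indicates handling or the rotor.

If bands are sharp but still close, try 10 to 30% sucrose and adjust the time until trimers travel two thirds down. Collect their centres and rerun if necessary, after removing the sucrose.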